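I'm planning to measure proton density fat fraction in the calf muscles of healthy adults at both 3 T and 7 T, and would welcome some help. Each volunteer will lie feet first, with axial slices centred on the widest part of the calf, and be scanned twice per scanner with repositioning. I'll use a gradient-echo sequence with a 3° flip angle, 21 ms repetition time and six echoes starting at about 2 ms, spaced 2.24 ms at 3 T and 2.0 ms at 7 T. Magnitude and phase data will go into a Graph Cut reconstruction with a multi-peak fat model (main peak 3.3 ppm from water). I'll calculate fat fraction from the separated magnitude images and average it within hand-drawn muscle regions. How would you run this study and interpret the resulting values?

Let's start by drawing fat and water as two arrows and asking how far fat turns between echoes. At 3 T, 3.3 ppm is about 420 Hz, so 2.24 ms gives 0.94 turns. At 7 T it is about 980 Hz, so 2.0 ms gives 1.97 turns. We only see the departure from a whole turn, roughly 20° and 12° per echo. On both scanners, the main fat peak therefore looks much like water with a slight field offset.

Could the reconstruction rescue us? The minor fat peaks and slow phase drift carry some information, but healthy muscle has only a few percent fat, and we must also fit the field and signal decay. Graph Cut encourages a smooth field map, but cannot supply missing contrast. We should expect amplified noise, sensitivity to small model errors and possible swaps, probably worse at 7 T.

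Now we take magnitudes. Noise around a near-zero fat signal becomes positive, so regional averaging preserves an upward bias. A percentage point or two would rival the quantity we want, and that is plausible here. It could also reproduce nicely after repositioning. By comparison, T1 weighting at 3° and 21 ms adds only a few tenths of a point, roughly.

So we should change the spacings before recruiting. About 1.6 ms at 3 T and 1.7 ms at 7 T each give roughly 120° steps, and 2.3 ms also works at 7 T if the gradients need longer. We would check these at the scanners' actual frequencies with a simulation and a 0–10% fat phantom, fit R2*, use a noise-bias-corrected fat fraction, and then run your repositioning design. With the present timings, we should expect unreliable, probably inflated values, and should not read a difference between scanners as physiology or an inherent field-strength effect.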